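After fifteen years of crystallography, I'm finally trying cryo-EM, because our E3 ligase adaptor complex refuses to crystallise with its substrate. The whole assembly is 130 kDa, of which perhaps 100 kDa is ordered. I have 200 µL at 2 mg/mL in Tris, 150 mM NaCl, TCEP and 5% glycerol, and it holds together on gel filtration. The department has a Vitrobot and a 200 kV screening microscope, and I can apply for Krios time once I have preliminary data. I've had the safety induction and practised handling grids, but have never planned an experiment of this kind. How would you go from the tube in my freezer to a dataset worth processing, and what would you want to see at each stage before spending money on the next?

I'd freeze a small concentration series on holey grids and let a trial dataset from the 200 kV microscope decide when to apply. An ordered mass of 100 kDa is feasible, but needs thin ice.

1. Check the sample. Run about half over an analytical gel filtration column in your buffer without glycerol, which reduces contrast, keeping the rest frozen. Look for both partners in a symmetrical peak and reconcentrate if necessary. Mass photometry, if available, reveals dissociation on dilution.
2. Spend an afternoon on negative stain at 0.01 to 0.02 mg/mL. You want uniform particles with little aggregation, although a weak complex may separate at this dilution.
3. Freeze six to eight grids. Use glow-discharged 300-mesh R1.2/1.3 grids, preferably UltrAuFoil, with 3 µL at roughly 0.5, 1 and 2 mg/mL. Start at 4 °C and 100% humidity, blotting for 3 or 5 seconds at the facility's usual force.
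4. Screen for closely spaced, distinct particles in ice around 20 to 40 nm thick. Expect two or three rounds of freezing.
5. Collect 500 to 1,000 movies at about 1 Å per pixel and process them in cryoSPARC or RELION. Classes showing secondary structure in several views, plus an ab initio map large enough to include the substrate, justify the application. Refine that map and check for broad angular coverage and unstreaked density before booking. An AlphaFold model helps you recognise the parts.
6. On the Krios, use that same screened grid. Aim for 5,000 to 10,000 movies at 0.65 to 0.85 Å per pixel, 50 to 60 electrons per Å² and 0.8 to 2 µm underfocus, with the energy filter.

The usual obstacle is the air-water interface. If the complex falls apart, try excess substrate, then crosslinking with 0.5 to 1 mM BS3, first exchanging into HEPES because Tris quenches it. For preferred orientation, try a detergent such as CHAPSO with several-fold more protein, or a 30-degree tilt, which only partly restores coverage. If protein is short, 200 µM of a lysine-rich cryo-EM additive peptide resembling the cyclin B1 amino terminus may broaden the views at about 0.4 mg/mL protein. It is unproven beyond small kinase-cyclin complexes, so compare with a peptide-free grid and check that it doesn't occupy your substrate-binding site. For empty holes, try graphene oxide. If particles look intact but won't align, add rigid mass with a Fab or another ligase subunit.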